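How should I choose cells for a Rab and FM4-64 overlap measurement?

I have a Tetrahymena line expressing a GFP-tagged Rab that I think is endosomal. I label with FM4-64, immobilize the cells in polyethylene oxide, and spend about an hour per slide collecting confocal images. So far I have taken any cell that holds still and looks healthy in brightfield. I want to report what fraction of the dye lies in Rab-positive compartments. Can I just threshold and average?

Best answer: Look at the FM4-64 channel first. Immobilized Tetrahymena can develop what appear to be multivesicular phagosomes, even while looking healthy in brightfield. These collect dye and become more common with time under the coverslip, especially in polyethylene oxide. If they lack your Rab and hold half the measured dye, your score would halve. If they carry it, the score could rise. Those effects are predictions, as the artifact has only been described qualitatively.

With GFP hidden, focus through each cell, looking for phagosome-sized, stained bodies with smaller vesicles inside. Ordinary food vacuoles and posterior endosome clumps don't count. Capture only cells with few or none, using a cutoff fixed beforehand. Reject the whole cell, because its other trafficking may be disturbed too.

Watch a pilot slide to learn when affected cells become common, and replace your slides before then. In accepted cells, threshold each channel separately and divide the dye intensity in shared pixels by that in the whole dye mask. Plot scores and rejection rates against slide age to check for drift.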